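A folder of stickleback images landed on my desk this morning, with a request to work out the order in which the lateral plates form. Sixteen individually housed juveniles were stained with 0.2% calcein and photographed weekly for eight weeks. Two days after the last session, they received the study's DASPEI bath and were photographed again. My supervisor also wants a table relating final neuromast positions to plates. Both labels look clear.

These fish were stained many times, so I need to be clear about which dye was repeated. Neuromast labelling is reported to become unreliable when a stickleback goes through DASPEI more than once. That evidence is slight and labs disagree, so any future series of that kind should be checked against stage-matched siblings stained for the first time.

Here DASPEI came once, at the end. Only calcein was repeated, and weekly use over two months is fine, including ahead of DASPEI. I can analyse the folder as requested.

For each fish, I will note the first week in which each segment shows any calcified sliver. That gives the plate order, with ties for plates appearing between the same two sessions. On the final images, I will classify each segment's neuromasts as absent, on the midline only or off it, using plate ridges or adjacent neuromasts to place the line. Then I will tabulate those classes against plate presence and send both results to my supervisor.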